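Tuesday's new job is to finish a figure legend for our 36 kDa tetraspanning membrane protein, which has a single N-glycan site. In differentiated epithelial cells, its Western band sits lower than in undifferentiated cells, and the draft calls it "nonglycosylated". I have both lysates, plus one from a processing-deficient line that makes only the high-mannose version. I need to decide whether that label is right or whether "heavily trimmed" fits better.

I should blot exhaustive Endo H and PNGase F digests of the high-mannose lysate next to each other, with the differentiated sample following PNGase F. My instinct says that Endo H's leftover GlcNAc, at 0.2 kDa, cannot show. However, mobility involves more than mass, and that lone sugar can lift a band like ours visibly. There is little evidence on how often, so I'll look for a reproducible offset myself. If I get one, alignment with PNGase F supports the draft. If I don't, this blot cannot justify "nonglycosylated".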